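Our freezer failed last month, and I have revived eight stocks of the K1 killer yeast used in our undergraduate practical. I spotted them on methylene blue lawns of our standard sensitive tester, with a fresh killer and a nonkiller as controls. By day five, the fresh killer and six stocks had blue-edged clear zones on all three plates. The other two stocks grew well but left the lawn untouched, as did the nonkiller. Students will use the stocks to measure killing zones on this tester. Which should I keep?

Keep the six that made zones. A blank plate can mislead when the question is whether a lawn yeast reacts to a toxin in any way, because a late change in cell form can occur with full survival. You are choosing producers that visibly kill a known sensitive tester, and you have measured that directly, with both controls behaving properly. Late readings and cell measurements would not alter the choice. Log the other two as "no killing detected on tester," and refreeze the six for class.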